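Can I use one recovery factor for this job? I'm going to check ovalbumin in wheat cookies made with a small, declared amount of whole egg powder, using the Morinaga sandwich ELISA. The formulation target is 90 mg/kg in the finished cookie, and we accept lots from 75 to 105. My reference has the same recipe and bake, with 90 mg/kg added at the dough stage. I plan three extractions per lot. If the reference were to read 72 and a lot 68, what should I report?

Yes, use the single factor. With those readings you would report 85 mg/kg.

The case where one factor goes wrong with this kit is trace egg in baked wheat cookies. Recovery is about four fifths at roughly 60–110 mg/kg, but drops to a little over a third at a few mg/kg. Someone who applies a reference like yours to a trace sample reports about half the real content, and needs references baked near their own low limit.

Your samples are close to 90 mg/kg, and so is your reference. Both ends of your acceptance range are nearby as well, and the recipe and bake match. The recovery you measure is therefore the one that applies to your lots, and a series of trace-level cookies would add nothing to this decision.

Carry on as you planned:

1. Grind a representative portion of each lot, and do the same for the reference.

2. Extract the reference and samples in the same session, three times each, and include your usual blank.

3. Dilute the extracts into the kit's working range, read them against the kit standards, and convert back to mg/kg of cookie. Average the three results.

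4. Divide the reference's reading by its true content, which is the ovalbumin added per kg of finished cookie. In your example, recovery is 72/90 = 0.80.

5. Divide each lot's reading by that recovery. Here, 68/0.80 = 85 mg/kg.

6. Work out your measurement uncertainty as usual, including the contribution from the reference. Record the raw reading and the factor so that someone else can follow the calculation.

7. Compare the corrected result with 75–105 mg/kg under your normal acceptance rule.

Your example lot is 10 mg/kg inside the nearer boundary. Report it as 85 mg/kg, corrected for recovery, and accept it under that rule.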